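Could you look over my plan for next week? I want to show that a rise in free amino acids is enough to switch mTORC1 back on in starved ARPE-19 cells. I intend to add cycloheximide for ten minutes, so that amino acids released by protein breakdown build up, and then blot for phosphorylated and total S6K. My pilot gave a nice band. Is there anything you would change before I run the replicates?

Replace the cycloheximide with direct amino acid add-back. Starve for 50 minutes, using dialyzed serum if the cells need serum, then restore normal medium concentrations with a warm mixture at neutral pH that includes glutamine. Hold glucose and serum steady. Harvest at ten minutes beside mock-treated starved wells, and compare their ratios of phospho-T389 to total S6K.

The reason is that your drug also cuts off production of NPRL2, which helps GATOR1 keep mTORC1 quiet in starved cells. With a half-life near 15 minutes, even your brief pulse would remove over a third of it, so the band may partly reflect weaker inhibition. That estimate rests on overexpressed, tagged protein. Native NPRL2 may last longer, and its contribution to the signal is unknown.

Should you need the drug, sample it against vehicle at 0, 5, 10, 15 and 30 minutes. Measure intracellular amino acids, S6K phosphorylation and NPRL2, using an antibody validated on depleted cells. Unless the first two rise before NPRL2 drops, claim only an effect of blocking translation.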